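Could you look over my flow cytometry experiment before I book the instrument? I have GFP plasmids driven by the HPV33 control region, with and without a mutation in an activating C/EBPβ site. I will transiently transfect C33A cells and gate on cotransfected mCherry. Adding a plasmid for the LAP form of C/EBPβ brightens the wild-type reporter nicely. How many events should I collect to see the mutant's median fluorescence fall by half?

Settle the cell line before counting events. In C33A, your mutant will probably glow like wild type, even if it is roughly fourfold dimmer in HeLa. Scarce BRM and BRG1, which help C/EBPβ activate transcription, may be why. Extra LAP can brighten a reporter indirectly, so that result offers no assurance.

Run both plasmids in HeLa and C33A side by side, with a proven activating-site mutant. Compare GFP/mCherry ratios within each line, and size the experiment where that control dims. Experience varies between labs, so let this pilot decide.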